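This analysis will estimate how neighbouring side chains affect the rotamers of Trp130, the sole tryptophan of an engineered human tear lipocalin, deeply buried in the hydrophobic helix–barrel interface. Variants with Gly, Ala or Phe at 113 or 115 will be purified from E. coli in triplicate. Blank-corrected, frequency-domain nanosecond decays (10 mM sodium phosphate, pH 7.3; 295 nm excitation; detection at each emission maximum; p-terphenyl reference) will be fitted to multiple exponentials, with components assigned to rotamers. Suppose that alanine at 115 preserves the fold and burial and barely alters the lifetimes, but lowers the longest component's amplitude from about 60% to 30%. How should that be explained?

I start with what the two fitted quantities mean. In a rotamer model, each lifetime reflects how efficiently nearby groups quench the indole in one conformation, while its normalised pre-exponential amplitude approximates that conformation's share of the emitting population. This requires rotamers to exchange slowly compared with the decay, which is reasonable in a packed interface. With one tryptophan and 295 nm excitation, other residues should contribute little.

Could solvent relaxation imitate a population change? A spectrum shifting red during emission adds a fast decay on the blue side and a rise on the red side. To explain this result, though, it would have to move about 30 percentage points of amplitude while leaving the lifetimes nearly fixed. Trp130 has little contact with water, its burial is preserved, and detection at the emission maximum is relatively insensitive to spectral shifts. I would expect at most a minor contribution.

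I also wonder whether the long-lived conformer could have become partly dark through static quenching. Going from 60:40 to 30:70 by that route alone would require about 70% of that population to disappear from the signal. Alanine introduces no quenching group, and the preserved fold and lifetimes give me little reason to suspect such a large new contact with an existing quencher.

I would therefore explain the result as a redistribution of Trp130's ground-state rotamers. Alanine at 115 changes the local packing so that the long-lived rotamer is less favoured, falling from roughly 60% to 30%, while each rotamer's quenching environment stays much the same. Its odds against the others fall about 3.5-fold, equivalent to roughly 3 kJ/mol at room temperature, which is plausible for an altered side-chain contact. The mean lifetime should fall accordingly, although naming the particular χ1/χ2 conformer requires structural information or modelling.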